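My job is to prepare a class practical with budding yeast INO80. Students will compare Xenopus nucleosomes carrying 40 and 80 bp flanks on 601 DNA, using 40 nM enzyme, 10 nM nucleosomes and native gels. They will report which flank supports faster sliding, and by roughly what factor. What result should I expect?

The enzyme and substrate come from distant organisms, which gives me pause, because an unfamiliar partner can change how readily a protein becomes active. Frog histones slow this enzyme about 45-fold at 10°C and hide a nucleotide-dependent rearrangement, probably by favoring its ground state.

To mislead the class, though, that effect would have to alter the quantity being reported. The students need only the ratio between two flanks, and INO80 keeps that ratio with either histone source.

I should expect the 80 bp substrate to slide about 100-fold faster. Matching histones matters for native rates and activated structures, while Xenopus nucleosomes are adequate for flank-length dependence. I'll assemble both substrates from our usual octamer and run them under identical conditions, with time points spread widely enough to follow each reaction.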